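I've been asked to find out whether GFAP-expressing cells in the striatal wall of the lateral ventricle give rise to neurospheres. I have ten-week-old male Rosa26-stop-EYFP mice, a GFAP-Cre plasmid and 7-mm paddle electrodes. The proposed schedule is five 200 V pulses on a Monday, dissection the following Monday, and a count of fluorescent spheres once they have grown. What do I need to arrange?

The Cre would arrive by electroporation from the ventricle, and that decides which cells I trace. In this wall of adult mice, it labels surface cells that make a few olfactory bulb neurons but no spheres. I would see the usual number of spheres, unlabeled, and wrongly conclude that GFAP cells don't make them. Borrowing a Nestin or CAG plasmid would leave me in the same position.

So I need mice that already carry an inducible Cre. Tamoxifen-treated hGFAP-CreERT2 reporter animals give full-sized labeled spheres. My schedule becomes two gavages in 9:1 corn oil:ethanol at our approved dose, a seven-day wait, and dissociation of the wall into 20 ng/ml EGF. I'll feed weekly with EGF and 2% B27, tally little clusters apart from real spheres, and passage at two weeks to expose transient colonies.

I give up any claim that the founders touched the ventricle, because tamoxifen reaches GFAP-positive cells across the niche. My question doesn't require that claim. Today I'll request hGFAP-CreERT2 and Rosa26-stop-Tomato breeders.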